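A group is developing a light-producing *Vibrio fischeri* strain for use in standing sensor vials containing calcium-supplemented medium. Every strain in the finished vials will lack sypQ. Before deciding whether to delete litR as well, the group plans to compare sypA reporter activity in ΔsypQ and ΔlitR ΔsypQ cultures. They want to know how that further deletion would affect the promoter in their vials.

**1. When can a comparison between two strains lacking sypQ give the wrong impression?**

It can mislead when the result is meant to describe cells that still make the polysaccharide. In unshaken ES114 with added calcium, deleting litR approximately doubles sypA reporter output if sypQ is absent, while intact cells show hardly any increase. Anyone making a claim about intact cells must measure that pair too.

**2. Does this group need to add the intact pair?**

It does not. All the cells in the finished vials will lack sypQ, so the tested background is exactly the one of interest. Whatever makes the two backgrounds differ, the group is not using one to predict the other.

**3. How should the measurement be made and interpreted?**

Grow independent cultures of both strains together under the vial conditions. Suspend any surface film, assay the reporter, and normalise to cell amount as usual. Divide the double mutant's activity by that of the ΔsypQ control, and use that ratio as the effect of losing LitR in the vials.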